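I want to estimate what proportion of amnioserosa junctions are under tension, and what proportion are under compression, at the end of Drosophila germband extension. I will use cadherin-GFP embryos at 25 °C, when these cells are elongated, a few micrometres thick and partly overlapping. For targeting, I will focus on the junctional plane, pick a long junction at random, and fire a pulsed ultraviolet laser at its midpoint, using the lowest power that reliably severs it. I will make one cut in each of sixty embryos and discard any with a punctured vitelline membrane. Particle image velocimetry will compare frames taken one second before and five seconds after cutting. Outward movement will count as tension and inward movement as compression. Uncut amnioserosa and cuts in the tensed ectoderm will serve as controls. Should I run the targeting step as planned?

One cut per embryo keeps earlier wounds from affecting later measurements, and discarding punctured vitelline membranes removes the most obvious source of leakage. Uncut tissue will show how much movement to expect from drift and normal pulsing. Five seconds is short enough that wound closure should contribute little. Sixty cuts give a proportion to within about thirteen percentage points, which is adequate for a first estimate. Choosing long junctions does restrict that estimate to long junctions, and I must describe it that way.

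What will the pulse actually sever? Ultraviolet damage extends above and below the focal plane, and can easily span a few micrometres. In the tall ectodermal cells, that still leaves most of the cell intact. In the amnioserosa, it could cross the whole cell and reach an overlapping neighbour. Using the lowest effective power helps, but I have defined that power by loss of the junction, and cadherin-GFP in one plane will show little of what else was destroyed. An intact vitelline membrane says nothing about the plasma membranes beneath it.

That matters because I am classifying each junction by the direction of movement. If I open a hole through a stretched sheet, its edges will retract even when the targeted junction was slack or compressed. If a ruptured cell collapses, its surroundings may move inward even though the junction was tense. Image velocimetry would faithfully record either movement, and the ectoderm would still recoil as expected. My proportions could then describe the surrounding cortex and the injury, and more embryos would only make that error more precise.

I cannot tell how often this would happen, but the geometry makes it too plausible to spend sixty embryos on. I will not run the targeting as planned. To choose safer sites, I need to know what else occupies those few micrometres. A nucleus is about as thick as one of these cells and need not stay within its narrow apical outline, so it could lie directly under a junction without showing in cadherin-GFP. Geometry cannot tell me what hitting one would do. Limited experimental evidence from the amnioserosa suggests that most cuts move inward, and that the occasional outward ones tend to coincide with nuclear hits. The cause is not established, but I would risk counting those injuries as tensed junctions.

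I will add histone-RFP and take a stack through the cells just before firing, then choose at random among long junctions with no nucleus beneath the midpoint, including a neighbour's. A few pilot cuts will show how far the damage spreads and set the clearance. I will image the nuclei again afterwards, score hits without knowing the direction of movement, and report those cuts separately. Since even a well-placed cut injures the adjoining cells, my proportions will describe the local mechanics around long junctions that are clear of nuclei.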